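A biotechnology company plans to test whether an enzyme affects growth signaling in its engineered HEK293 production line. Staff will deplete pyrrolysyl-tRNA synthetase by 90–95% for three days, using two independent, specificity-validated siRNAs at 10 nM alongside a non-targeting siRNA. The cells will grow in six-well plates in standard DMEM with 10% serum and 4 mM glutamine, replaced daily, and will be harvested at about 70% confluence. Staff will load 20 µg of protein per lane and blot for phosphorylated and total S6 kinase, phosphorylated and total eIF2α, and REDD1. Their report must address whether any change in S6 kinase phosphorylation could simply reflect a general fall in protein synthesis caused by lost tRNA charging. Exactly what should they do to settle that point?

What charging would be lost? Depleting an ordinary synthetase could leave tRNA uncharged and slow translation, which would make me reach for a puromycin incorporation assay. But pyrrolysyl-tRNA synthetase comes from certain archaea and bacteria. Human cells have none, so in this line it must be an introduced enzyme, presumably paired with its own tRNA to insert an unusual amino acid at UAG stop codons.

Does ordinary translation depend on it? No. The host's own synthetases supply all twenty standard amino acids. Whether depletion is 90%, 95% or complete, none of that capacity is removed.

Is it even charging its own tRNA here? I would expect very little, because standard DMEM with serum supplies neither pyrrolysine nor a synthetic analogue. Some engineered variants accept natural amino acids weakly, but losing that activity would reduce UAG readthrough without depriving any sense codon of its tRNA.

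Could uncharged pyrrolysyl tRNA trigger a stress response? Without substrate, it should already be largely uncharged in both control and depleted cells, so I see little room for a difference. The planned eIF2α and REDD1 blots would also help reveal such stress.

Could the procedure slow translation some other way? Daily fresh medium and harvest at 70% confluence argue against starvation or crowding. Two validated siRNAs at 10 nM and a non-targeting control address off-target and transfection effects. None of these would be a loss of this enzyme's charging activity anyway.

So what should staff do? They should run the experiment as planned, adding no translation or charging assay. The report should state that the enzyme is foreign to human cells, charges no tRNA needed for host protein synthesis, and has no intended substrate in this medium. I am highly confident that any change in S6 kinase phosphorylation would need a different explanation.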